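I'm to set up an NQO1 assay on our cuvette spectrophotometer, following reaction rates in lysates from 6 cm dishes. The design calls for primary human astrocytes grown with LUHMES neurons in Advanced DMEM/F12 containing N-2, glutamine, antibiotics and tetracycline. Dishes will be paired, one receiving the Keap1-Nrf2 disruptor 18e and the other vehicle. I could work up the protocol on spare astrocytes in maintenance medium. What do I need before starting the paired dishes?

A work-up in maintenance medium won't qualify those dishes. Their neuronal medium raises astrocyte NQO1 through Nrf2 within 32 hours, and 18e gives next to no induction in LUHMES co-cultures kept in it. All this happens before lysis, so reading in a cuvette changes nothing. Pairing won't help either, as each ratio conceals how high its vehicle dish sits.

I'll begin with astrocytes by themselves in three media: maintenance, the planned one, and Neurobasal containing 1× B-27, 20 mM KCl, 2.5 mM L-glutamine and 1:100 penicillin/streptomycin. After 24 hours to settle in, they get 10 nM CDDO-Me or 0.1% DMSO for 30 hours. I'll record dicoumarol-subtracted rates from 1 and 2 µg protein and line up the vehicle rates as well as the ratios.

No response anywhere sends me back to the compound, assay and replication. A response only at 1 µg means diluting. If just the planned medium loses it, Neurobasal is my first substitute. Then I'll take a responsive medium into co-culture and confirm differentiation and 18e induction before deciding how many pairs to run.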